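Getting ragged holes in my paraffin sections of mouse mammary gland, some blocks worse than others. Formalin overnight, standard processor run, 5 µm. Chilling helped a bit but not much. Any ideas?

My best bet is underprocessed fat. Mammary gland often needs longer than a standard run, and poorly infiltrated areas tear out. Look at the block faces and work through these:

1. Greasy, soft or sunken patches, or sections that spread apart on the bath, indicate poor infiltration. Melt the blocks down, give them two or three hour-long changes of fresh wax and re-embed. If that fails, go back through xylene to absolute ethanol and reprocess. For new tissue, request a fatty tissue programme with fresh reagents and roughly double the time in absolute ethanol, xylene and wax.
2. Mushy centres with poor nuclear detail, especially in thicker glands, suggest underfixation. This can't be reversed, so spread future glands thinly on card and fix for 24 to 48 hours in 20 volumes of formalin.
3. Holes that shrink as you cut deeper come from rough trimming. Polish the face with 10 to 20 thin sections on a fresh blade.

Try the polishing first, since it takes a minute, then reinfiltrate one bad block before committing the rest. If holes only open during flotation, lower the bath to about 38°C and collect promptly. For blocks you need now, cutting well chilled at 7 or 8 µm often gives a usable section.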